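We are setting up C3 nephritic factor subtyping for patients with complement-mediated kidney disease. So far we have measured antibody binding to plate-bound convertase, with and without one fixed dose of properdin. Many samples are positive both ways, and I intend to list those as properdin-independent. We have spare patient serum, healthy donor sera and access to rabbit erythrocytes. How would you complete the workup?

Test whether each serum stabilizes the convertase with properdin active and with it blocked, and assign the subtype from that. Your double positives may include inhibited antibodies, which can bind at a modest properdin dose yet fail to stabilize in whole serum. Leave them undetermined for now.

1. Combine equal volumes of patient and normal serum to restore C3. Prepare one arm untreated and another with Salp20, a properdin inhibitor, at 6.25 µg/mL of undiluted serum.
2. Follow convertase activity over time on rabbit erythrocytes, assembling under C5 blockade and developing lysis afterward.
3. Read each arm once its control is back at background. Expect about 30 and 40 minutes untreated, but 50 and 60 minutes with inhibitor.
4. Divide mean lysis at those times by that of identically treated pooled normal serum in the same run. A positive ratio exceeds that arm's healthy donor mean plus three standard deviations. Inspect the donors, because healthy people can carry inhibited activity.
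5. Call samples independent if both arms are positive, dependent if only the untreated arm is, and inhibited if only the blocked arm is.
6. Confirm with purified immunoglobulin in normal and properdin-depleted serum. Weak activity in the former with strong activity in the latter still fits inhibition.
7. Repeat the ELISA with zero and 0.5–4 µg/mL properdin during assembly, preferably going higher to bracket half-maximal inhibition (IC50). Subtract each C3b-only signal, normalize to zero properdin and fit a three-parameter logistic curve.

Expect binding to fall for independent antibodies too, though inhibited ones tend to have lower IC50 values. The evidence for that separation is thin, so compare estimates and confidence intervals with your own functionally typed references, and let function decide intermediate cases. The clinical meaning of the inhibited subtype remains unknown.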